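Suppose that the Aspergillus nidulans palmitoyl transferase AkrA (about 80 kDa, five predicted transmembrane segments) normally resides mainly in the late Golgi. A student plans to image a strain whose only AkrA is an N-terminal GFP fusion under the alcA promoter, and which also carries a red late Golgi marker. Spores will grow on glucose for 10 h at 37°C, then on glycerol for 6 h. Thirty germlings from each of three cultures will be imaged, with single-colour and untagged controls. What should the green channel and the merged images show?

What the student sees depends first on how much fusion protein the carbon shift allows. Glucose represses alcA, so the spores will germinate with little AkrA. Glycerol relieves that repression without the strong induction given by ethanol or threonine. Six hours is ample for residual glucose effects to fade after a proper medium change, and for GFP-AkrA to be made, mature and reach the Golgi. Any growth defect from the early shortage would have to persist and disorganise the Golgi to spoil the localisation, which is unlikely once the protein is restored. The red marker will show whether the compartment looks normal.

The other reasonable worry is that the tag or excess protein could hold a multipass membrane protein in the endoplasmic reticulum or divert it to vacuoles. To change the picture, that would have to affect a large share of the molecules. Expression on glycerol is modest, and the N terminus of this type of palmitoyl transferase faces the cytosol, where GFP can fold without masking a cleavable signal peptide. Neither feature points to serious mistargeting. Because the fusion is the only AkrA, normal growth on glycerol would also support its function. Prominent nuclear-envelope rings or filled vacuoles would be warning signs, but I would not expect them to dominate.

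The green channel should show discrete, possibly rather faint, spots and small irregular structures scattered through the germling, often more concentrated towards the growing tip. Aspergillus has dispersed Golgi cisternae, so there will be no single perinuclear stack. Most green spots should coincide with red ones and appear yellow or orange in the merge, with a few single-colour spots as cisternae mature. Acquire the channels simultaneously or in quick succession, since the cisternae move. The plan should show predominantly late Golgi localisation as it stands.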